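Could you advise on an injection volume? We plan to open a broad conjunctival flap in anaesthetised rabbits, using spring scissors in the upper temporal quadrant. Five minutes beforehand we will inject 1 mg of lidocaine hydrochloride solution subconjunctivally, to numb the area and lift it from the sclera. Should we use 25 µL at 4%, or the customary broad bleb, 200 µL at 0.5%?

Spreading a fixed dose more widely can sometimes work against you. With slowly dissolving crystals meant for the retina, a large bleb can give lower levels a week later, probably because more conjunctival vessels get to drain the depot. That concern applies when a reservoir has to persist while supplying some deeper tissue.

Your drug is already dissolved, is needed within minutes, and acts on the very tissue that the fluid lifts. This is ordinary infiltration anaesthesia, in which more volume reaches a wider field, and 0.5% is a standard effective strength. The volume also does the lifting for you. Use 200 µL under the intended flap.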